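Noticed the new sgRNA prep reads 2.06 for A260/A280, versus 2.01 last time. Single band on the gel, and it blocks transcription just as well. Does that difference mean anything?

No, that difference doesn't mean anything. Clean RNA usually reads about 2.0 to 2.1, so both preps are where they should be. With a single band and the same transcription block, you can go ahead and use the new one.

A shift of 0.05 is ordinary measurement variation. It takes only about a 2.5% change in the A280 reading, which a slightly different blank or a more dilute sample can produce. The ratio also depends on pH and salt, so the same RNA often reads 0.2 to 0.3 lower in unbuffered water than in slightly alkaline Tris. Protein or phenol contamination would tend to pull it down.

Your other two checks are more informative anyway. Absorbance can't distinguish intact RNA from fragments or leftover nucleotides, whereas the gel shows that the guide is largely intact and the block shows that it loads into dCas9 and finds its target. There is no need to repurify or remeasure it.

For comparable readings between preps, blank with the buffer the RNA is dissolved in, and convert using about 40 ng/µL per A260 unit at a 1 cm path length. For a guide of around 100 nucleotides, 32 ng/µL is roughly 1 µM. Store it in single-use aliquots at −80 °C, and keep a tube or two of the previous prep as a reference for future batches.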